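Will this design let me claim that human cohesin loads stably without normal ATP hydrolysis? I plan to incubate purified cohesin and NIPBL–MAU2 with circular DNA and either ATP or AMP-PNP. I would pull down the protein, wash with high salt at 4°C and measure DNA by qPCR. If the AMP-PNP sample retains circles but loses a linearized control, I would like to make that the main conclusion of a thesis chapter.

That result would support DNA enclosure, but stable loading needs more evidence. Fission yeast cohesin and its loader, blocked with ADP·BeF₃, form a gripping intermediate that encircles DNA outside the main SMC ring. It survives cold high salt on circles and comes off linear DNA, exactly the pattern you propose to count. In that system, an hour at 32°C in high salt removes the intermediate while ATP-loaded cohesin stays.

With human proteins and AMP-PNP, this is a risk to check, and the same treatment may not separate the states. Wash ATP, AMP-PNP and nucleotide-free reactions, then assay each immediately, after 60 minutes at 32°C in high salt, and after an equal wait in that buffer on ice. Try 500 mM NaCl initially.

If only ATP retention persists, your cold washes counted a less stable state. If both persist, either the analog product is stable or the treatment is too gentle. If both drop, examine harshness, loss from the beads and incomplete ATP loading. Run this comparison before committing the chapter to that claim.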